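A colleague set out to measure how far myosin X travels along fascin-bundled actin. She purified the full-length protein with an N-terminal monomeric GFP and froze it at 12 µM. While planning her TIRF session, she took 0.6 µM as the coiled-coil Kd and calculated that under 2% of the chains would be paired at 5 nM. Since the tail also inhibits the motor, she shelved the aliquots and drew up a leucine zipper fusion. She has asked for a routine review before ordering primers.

She should image the full-length protein she already has, taking it from 12 µM to 5 nM just before it enters the chamber.

Her arithmetic describes a sample that has reached equilibrium. A fresh dilution starts with the composition of the stock, where about 85% of the chains are paired, and then relaxes as f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t). She could therefore begin with roughly fifty times the dimers she expects. The Kd does not say how quickly they disappear, and an off-rate inferred from a typical on-rate is too uncertain to cancel a session over. Tail inhibition is no reason to cancel either, because an active minority can supply the runs without cargo or activating lipid.

I suggest that she leave the thawed aliquot concentrated while she attaches the bundles, blocks the surface and finds focus. She should then dilute into assay buffer and load at once, making a new dilution for every chamber. At 30 °C with 50 mM KCl and 1 mM ATP, she can expect runs of around three seconds, so a few minutes at 5–10 frames per second is suitable. For individual steps, she should use about 2 µM ATP.

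To learn how long a chamber stays useful, she should count runs per actin length per minute in unbleached fields and plot them against time since dilution. She should also load a sample that has been left standing at 5 nM. Fewer runs there would support dimers carrying over from the stock. The check matters because slow dissociation is the likely explanation for this approach, but the dimer lifetime has not been measured.

The primers can wait. If she later needs a fusion, she should keep the entire antiparallel coiled-coil, put about twenty flexible residues before the zipper, and check speed and steps against the native motor on bundles and single filaments.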